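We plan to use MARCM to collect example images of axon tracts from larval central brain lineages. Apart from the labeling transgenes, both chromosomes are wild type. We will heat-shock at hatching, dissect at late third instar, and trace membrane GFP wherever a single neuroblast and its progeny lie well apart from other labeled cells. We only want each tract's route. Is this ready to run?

Confusing the tracts of neighboring clones is the common concern, but choosing isolated ones deals with that. You are also selecting on a lone marker, which misleads when it admits cells that differ in the property being measured. NG2 staining, for instance, inflates counts of dividing myelin precursors by including dividing immune cells.

Your tissue has its own extra entrants. Central brain neuroblasts can heritably turn off tub-GAL80 without recombining, and in a mutant experiment their green, heterozygous lineages pass for unaffected mutants.

You may well image some, but you have no mutation for them to misrepresent. Whichever way GAL80 was lost, the green cells are one neuroblast's wild-type progeny, and their axons follow that lineage's route. Go ahead as planned, and trace every well-isolated clone.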